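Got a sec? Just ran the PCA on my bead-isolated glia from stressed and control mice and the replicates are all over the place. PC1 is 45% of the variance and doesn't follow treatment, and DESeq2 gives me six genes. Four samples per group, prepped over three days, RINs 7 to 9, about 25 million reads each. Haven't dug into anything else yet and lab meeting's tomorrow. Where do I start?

Start by colouring the PCA by prep day, which is my best bet, followed by variable purity. Use vst counts and pull the top 30 genes at each end of PC1, then work through these:

1. If PC1 follows day, use ~ day + treatment in DESeq2. This needs both groups represented within days, since no model can rescue complete confounding.
2. If the loadings are lineage markers, purity probably varies. Plot Aqp4, Cx3cr1, Plp1, Snap25 and Cldn5 per sample. One contamination score as a covariate can help, provided it doesn't track treatment. If these are ACSA-2 astrocytes and Plp1 stands out, oligodendroglia may be coming through with the beads, so stain your next eluate for O4 and, if they're common, try anti-O4 depletion before adding ACSA-2 beads.
3. If Fos, Jun, Egr1 and Hspa1a dominate, suspect dissociation stress and compare processing times. Don't simply delete these genes, as your treatment could affect them too.
4. If one sample drives PC1, check its label, mapping rate, duplication and gene body coverage. Drop it only for a demonstrable technical fault.
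5. If Xist and Ddx3y appear, add sex to the model.

Your depth and RINs are fine. If nothing explains PC1, try one surrogate variable from svaseq. Six genes could also be a fair result for a subtle stress effect with four mice per group, so try GSEA on the full ranked list.

Tomorrow, show the PCA coloured by day and treatment, a marker heatmap and your next step. For future preps, process stressed and control mice in pairs.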